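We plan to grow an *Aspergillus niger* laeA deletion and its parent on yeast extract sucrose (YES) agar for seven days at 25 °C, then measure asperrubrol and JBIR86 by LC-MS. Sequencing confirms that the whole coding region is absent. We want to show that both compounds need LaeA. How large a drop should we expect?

Residual LaeA activity would be most people's worry, but with the whole coding region gone there can be none.

My concern is that you test in just one well-supplied condition. A weakness often shows only when something makes demands on it. Colon cell sheets on standard membranes, for instance, look healthy in air and break down once deprived of oxygen and given bacteria. Your rich agar is the undemanding condition, so expect both compounds to persist in the mutant, wrongly suggesting independence.

YES bypasses the LaeA requirement for these two and for atromentin, although nobody knows how. Use Czapek yeast autolysate (CYA) agar, with 30 g sucrose and 5 g yeast extract per litre, where all three need LaeA. Keep your time and temperature, incubate in darkness, and extract three plugs per plate. There you should see the peaks in the parent and lose them in the deletion.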